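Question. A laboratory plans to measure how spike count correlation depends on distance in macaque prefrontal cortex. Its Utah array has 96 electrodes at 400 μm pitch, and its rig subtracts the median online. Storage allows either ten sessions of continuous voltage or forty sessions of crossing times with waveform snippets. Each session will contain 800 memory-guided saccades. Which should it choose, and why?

Model answer. The second option makes detection irreversible, with each sensor judged separately although all sit close together. Wherever sensors have background in common, some detections are the same fluctuation counted twice. Additional data reduce random error but leave this bias intact.

Median subtraction deals only with voltage common to the entire array. The remainder can produce coincident crossings hundreds of micrometres apart, inflating correlations. Snippets can look normal, and the artifact may itself fade with distance, so electrical spread could be mistaken for local circuitry. Crossing times would reveal excess coincidences, but would not allow detection to be redone.

The laboratory should choose continuous voltage, because it permits whitening across channels before thresholding. After high-pass filtering at 300 Hz and median subtraction, a preliminary ZCA transform identifies events exceeding 3σ. The covariance is then recalculated without those events, so that spikes do not shape the correction. The revised transform is applied to all the data, and negative crossings are detected at a starting threshold of 6σ. Finally, correlations and coincidences within ±0.5 ms should be plotted against distance, with and without whitening, to measure the inflation on this array.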